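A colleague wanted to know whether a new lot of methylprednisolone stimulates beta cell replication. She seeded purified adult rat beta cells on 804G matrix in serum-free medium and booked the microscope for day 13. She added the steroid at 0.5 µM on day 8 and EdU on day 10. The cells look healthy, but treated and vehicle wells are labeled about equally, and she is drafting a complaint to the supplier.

Fitting treatment into the days before imaging is common, but it postpones the first dose. These cells can stop responding to glucocorticoids by day 6 while staying alive, so her day 8 start leaves the lot's activity unknown.

She should reseed, dose on day 1 (day 3 at the latest), renew medium and steroid every three days, and label on days 10–13. Continuous exposure keeps recruiting cells for about two weeks, so day 13 imaging still works. Evidence for this window is limited, but she can check it by comparing early and late starts of equal duration, each against vehicle of the same age.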